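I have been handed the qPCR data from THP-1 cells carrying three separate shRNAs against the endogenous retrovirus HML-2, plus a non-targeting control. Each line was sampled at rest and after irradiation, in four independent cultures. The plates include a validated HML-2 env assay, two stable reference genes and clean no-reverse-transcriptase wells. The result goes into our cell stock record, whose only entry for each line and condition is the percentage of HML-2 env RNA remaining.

Do I need anything beyond these plates? Knocking down one endogenous retrovirus family can lower distant families that the hairpins do not match. One unproven explanation is that less retroviral double-stranded RNA means less interferon or NF-κB signaling, which then quiets other retroviral promoters. That matters when someone credits a phenotype, such as weaker cytokine release, to the targeted family. For such a claim, I would measure about five other expressed families first.

This record, though, states only how much of the target's own RNA remains, and the env assay measures that directly. No phenotype is being assigned to anything. The percentage would be equally correct whether other families fell or held steady, so the ordinary calculation is enough.

For each culture, I will subtract the mean reference Ct from the env Ct to get ΔCt. Subtracting the mean ΔCt of the non-targeting control under the same condition gives ΔΔCt. I will enter 100 × 2^(−ΔΔCt), with its confidence interval, for each hairpin at rest and after irradiation.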